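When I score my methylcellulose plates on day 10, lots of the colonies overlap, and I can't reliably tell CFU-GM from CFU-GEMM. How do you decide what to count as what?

I call a colony CFU-GEMM only when it has a clear erythroid component alongside myeloid cells. GEMMs are usually large, with red or brown clusters among colourless cells, whereas GMs stay colourless, even if their dense cores look dark. Check colour in brightfield, and Giemsa stain a few picked colonies to calibrate your eye.

For overlaps, focus up and down. Separate centres with their own halos usually mean separate colonies, although one BFU-E can form several clusters. Record unresolvable ones as unclassified.

Day 10 is early for human cells, so rescore at day 14. For mouse, try day 12, and check that your medium contains EPO. Next time, plate two densities, aiming for 30 to 60 colonies per 35 mm dish.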